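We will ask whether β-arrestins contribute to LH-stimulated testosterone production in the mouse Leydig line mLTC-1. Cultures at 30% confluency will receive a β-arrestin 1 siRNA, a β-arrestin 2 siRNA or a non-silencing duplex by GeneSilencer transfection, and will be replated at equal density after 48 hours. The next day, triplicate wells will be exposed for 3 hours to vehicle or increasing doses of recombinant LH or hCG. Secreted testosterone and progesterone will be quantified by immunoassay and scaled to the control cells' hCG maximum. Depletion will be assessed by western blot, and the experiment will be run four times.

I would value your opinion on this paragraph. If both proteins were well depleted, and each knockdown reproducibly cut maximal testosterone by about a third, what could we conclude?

Let's start with what we measure, which is steroid binding to an antibody. These cells make much more progesterone than testosterone, so could a falling precursor masquerade as falling testosterone? It would have to supply at least a third of the signal. As a rough illustration, a hundredfold progesterone excess with 0.1% cross-reactivity supplies about a tenth, which is too little. Androstenedione could contribute more, so we should check the kit's specificity for it. Even then, we would be seeing less LH-driven androgen, and only the identity of the steroid would be in doubt.

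Now suppose the arrestins played no part. Could we still lose a third? We would need about a third fewer working cells, or a comparable off-target effect. Replating at equal density removes most earlier differences in growth, and the control duplex shares the transfection stress, so a gap that large within a day is unlikely without visible cell loss. Off-target silencing is harder to exclude with one duplex per gene, and the western cannot detect it. However, two different sequences would both have to lower output, which makes it the less likely explanation.

So we could reasonably conclude that both β-arrestins contribute to maximal gonadotropin-stimulated testosterone output in this line, with a second duplex or a rescue to secure the attribution. If progesterone falls too, we would look at a shared early step, such as signalling or cholesterol delivery. If it holds steady, we would look at its conversion to androgen. We could not say that each arrestin carries a third of the signal, that their effects add, or that they act independently of cAMP, since depletion is partial and the two may compensate for each other.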